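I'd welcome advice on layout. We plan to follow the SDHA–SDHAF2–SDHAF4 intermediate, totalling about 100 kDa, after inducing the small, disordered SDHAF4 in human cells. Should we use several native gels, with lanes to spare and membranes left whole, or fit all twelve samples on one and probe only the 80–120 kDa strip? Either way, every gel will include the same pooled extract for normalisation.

Variation between gels is the obvious concern, but your pooled extract provides for that. More consequential is defining a species by a size window. Whatever shares the window gets counted under one name, so the total may say little about the change you care about. Slightly clipped histone H1 can run with intact H1, for example, making an active protease look idle.

Your strip could contain free SDHA, SDHA–SDHAF2 and an oligomer of SDHAF4 alone. Induction might increase that oligomer, which you would mistake for assembly. You might also cut away the real intermediate, since SDHA complexes containing SDHAF4 can migrate near 150 kDa, probably an effect of disorder. Not every laboratory sees this, so measure it locally.

Take the whole membranes. Fill the spare lanes with dilutions of each purified component and with verified, reconstituted SDHA pairs and trimer, held at 4 °C. Probe for all three proteins, and check that SDHAF4 co-precipitation with SDHA follows the band you intend to quantify. If your SDHAF4 complexes run near 150 kDa, follow them there, and regard the 100 kDa signal as probably SDHA–SDHAF2 plus separate SDHAF4 oligomers.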